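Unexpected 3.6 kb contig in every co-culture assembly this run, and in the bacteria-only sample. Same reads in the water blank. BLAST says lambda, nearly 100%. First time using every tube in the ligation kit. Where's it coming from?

It's almost certainly the DNA Control Sample (DCS, or DNA CS) from the ligation kit. That tube contains a 3.6 kb piece of lambda, added during end prep as an optional positive control. This explains why it appeared in everything, including the blank, the first time you used every tube. Your cultures aren't the source, and you don't need to resequence.

1. Confirm it by aligning the contig to Oxford Nanopore's DCS reference. It should match essentially end to end.
2. Delete the contig from your assemblies. If it stands alone, there's no need to reassemble.
3. Before calculating yields or depositing reads, map them to DCS with minimap2's map-ont preset and remove those that are almost entirely control sequence. Avoid filtering against the whole lambda genome, which can remove real prophage reads, particularly in E. coli.
4. Next time, replace the DCS with the same volume of nuclease-free water, or keep it and filter routinely. It is useful for distinguishing a failed prep from poor input DNA.

Have a quick look at what remains in the blank after filtering. A handful of sample reads can come from barcode misassignment, while substantial numbers would suggest separate carryover.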